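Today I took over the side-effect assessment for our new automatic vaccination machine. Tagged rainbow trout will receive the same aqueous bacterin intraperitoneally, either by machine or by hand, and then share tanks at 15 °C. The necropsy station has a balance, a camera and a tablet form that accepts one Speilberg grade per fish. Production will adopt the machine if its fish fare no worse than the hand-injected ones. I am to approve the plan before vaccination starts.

Could this form show a difference if there were one? With an aqueous product, both groups may have hardly any adhesions and tie near zero. Pigment does not enter Speilberg until grades 5–6, although trout given simple bacterin often have it with nothing adhering. The machine could leave far more pigment and still pass.

So the form changes first. I want independent pigmentation and adhesion fields next to the existing grade, where 0 means none, 1 single, 2 moderate and 3 extensive. I also want entries for distension, fluid and vaccine residue, which those grades cannot stand in for.

Next come the groups. Needles alone can cause pigment, so I need buffer delivered each way, plus uninjected fish. We are not testing an adjuvant, so I can omit the oil benchmark. I will sample in weeks three and ten, since an early reaction may vanish.

At the bench, we will judge distension first, slit the belly without crossing the puncture, record fluid and residue, and expose the fat beneath the puncture for scoring and photography. However clean a fish looks, its injection site and fat, anterior kidney, spleen, liver and heart go into fixative. I will order hematoxylin and eosin for necrosis and inflammation, with martius scarlet blue to pick out fibrin in red. Deposits within vessels would raise the question of thrombosis, though that is unproven as a vaccine effect. Controls killed alongside will tell me when, where and how often fibrin, melanomacrophages, Mott cells and liver vacuoles occur anyway.

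Each score gets its own Kruskal–Wallis and Dunn's comparisons within each week, and every finding gets an affected/examined count. I will trust K, calculated as 100 × weight (g) / fork length (cm)³, only after checking for fluid.

The evidence behind this is slight and was scored unblinded, so I will hide the treatments from our scorer and rely on our own frequencies.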